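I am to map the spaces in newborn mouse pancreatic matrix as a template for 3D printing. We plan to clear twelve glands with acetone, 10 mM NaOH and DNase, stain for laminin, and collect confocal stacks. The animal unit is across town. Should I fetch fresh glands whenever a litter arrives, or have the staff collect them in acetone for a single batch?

I'll be emptying a structure that is still being built, then treating its shape as the original. A framework that has always had its contents to lean on may fall in without them, however carefully they are taken out.

Here the contents are cells, and the newborn matrix is probably too weak to stand alone. Even twenty minutes in this dilute alkali leaves it dense, with broken basement membranes. Laminin would still stain, so I could end up printing a faithful model of collapsed cavities.

The matrix needs stabilizing while the cells hold it open, and that decides the transport question. The crosslinker EDC is thought to stay outside intact cells, but after acetone it could get in and fix the very contents I want removed.

So I'll fetch fresh glands. Each gets 5 minutes at room temperature, with agitation, in freshly made 5 mM EDC hydrochloride in 0.1 M MES, pH 4.7, then a thorough water rinse before acetone. This keeps lobules and basement membranes while allowing cell removal. Before exporting any stacks, I'll compare the spaces with native tissue and confirm that nuclei and E-cadherin are gone.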